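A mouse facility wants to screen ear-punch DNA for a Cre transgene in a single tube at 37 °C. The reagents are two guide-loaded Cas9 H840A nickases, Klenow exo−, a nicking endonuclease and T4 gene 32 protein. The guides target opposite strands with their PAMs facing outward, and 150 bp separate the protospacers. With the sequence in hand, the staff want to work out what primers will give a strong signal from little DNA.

The design follows from tracing which strands exist at each stage.

1. Each Cas9 pairs its guide with one strand and nicks the other, exposing a flap. Number the protospacer from 1 at the end farthest from the PAM. With outward PAMs, position 1 is the inner edge.
2. Write each primer, from 5′ to 3′, as T + F + O. T is a tail carrying the nicking site. F complements flap positions 16 to 1. O is an overhang complementing the same strand onward into the 150 bp interval.
3. The left primer binds its flap, and Klenow extends it rightward. Repeated nicking and extension release copies, but this alone gives linear growth.
4. The right Cas9 apparently stays bound and stops the polymerase. First-round strands consequently span the interval and end at the right protospacer's inner edge.
5. Exponential growth requires the right primer to copy these strands. They contain the complement of its O but none of its F. The same holds in the other direction.
6. The deciding quantity is therefore Tm(O). The customary Tm(F + O) credits about 16 nonexistent base pairs and may be tens of degrees too high.
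7. Gene 32 protein lowers duplex stability, so O needs a margin over 37 °C. **Lengthen each O until its nearest-neighbor Tm, calculated in isolation, exceeds 50 °C.** This generally takes 15–25 bases. F needs little adjustment, with 40–56 °C being serviceable.
8. Verify the design by drawing both truncated strands and scoring only the bases that the opposite primer can pair with.

To run it, incubate the mouse DNA with loaded Cas9 for 15 minutes, then amplify for 90 minutes with each primer at 50 nM. Raise gene 32 protein from the standard 2 µM to 8 µM for genomic material. Detect the amplicon's middle with sequence-specific probes, because primer dimers increase at low input. Omitting Cas9 should abolish the specific product, which may run as two bands about 20 bp apart.

Step 4 is inferred from the need for an overhang, and the threshold comes from experience. With different enzymes or temperatures, test a range of O lengths.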